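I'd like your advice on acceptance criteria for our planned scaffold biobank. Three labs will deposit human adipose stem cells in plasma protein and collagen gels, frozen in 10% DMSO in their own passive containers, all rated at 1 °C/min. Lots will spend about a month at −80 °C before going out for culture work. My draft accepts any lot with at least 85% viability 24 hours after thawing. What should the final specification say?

Each viability figure will be an early snapshot of a lot with its own cooling history, as containers sharing that rating can differ about threefold in cooling time. Gels from faster containers match the others at 24 hours, but by 96 hours have about triple the dead fraction, flat density and a quarter of the IL-8. With roughly 90% still alive, they would clear your threshold even then.

Require each depositor to submit repeat temperature logs from a medium-filled vial in a loaded container, showing about 30 minutes or slightly more from −10 to −40 °C. A lab with much faster cooling should freeze halves of one batch in its own and a slower container, because batch variation could also account for poor recovery. It should switch if the slower half fares better.

For each lot, measure dead fraction, cell number, gel dimensions, IL-8 and VEGF at 24 and 96 hours, with matched unfrozen controls. Accept lots whose dead fraction holds, whose numbers rise after allowing for shrinkage, and whose secretion accumulates, even if below control levels.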